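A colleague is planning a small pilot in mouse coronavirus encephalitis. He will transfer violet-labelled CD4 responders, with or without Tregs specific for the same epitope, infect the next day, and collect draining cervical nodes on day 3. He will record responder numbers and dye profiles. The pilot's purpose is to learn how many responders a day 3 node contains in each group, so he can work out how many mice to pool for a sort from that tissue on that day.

Get an absolute responder count from each mouse's nodes, prepared exactly as they will be for the sort. Add counting beads, gate on live responders by congenic marker, exclude the transferred Tregs, and correct for the fraction of the suspension stained. The pooling calculation rests on that number.

This combination of cells does cause trouble when one node harvest is used to decide whether Tregs suppress. They raise node counts and dye dilution on day 3 while lowering counts in spleen and brain, so that question needs several organs on consecutive days. His question, however, is how many cells he can collect from the node on day 3. Any extra responders in the Treg group are really there and available for sorting, whatever brought that about. Other days and organs would not improve the estimate.

The pilot should go ahead as written. For each group, he should divide the number of cells required by the expected yield per mouse after sorting losses, round up, and pool that many animals.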